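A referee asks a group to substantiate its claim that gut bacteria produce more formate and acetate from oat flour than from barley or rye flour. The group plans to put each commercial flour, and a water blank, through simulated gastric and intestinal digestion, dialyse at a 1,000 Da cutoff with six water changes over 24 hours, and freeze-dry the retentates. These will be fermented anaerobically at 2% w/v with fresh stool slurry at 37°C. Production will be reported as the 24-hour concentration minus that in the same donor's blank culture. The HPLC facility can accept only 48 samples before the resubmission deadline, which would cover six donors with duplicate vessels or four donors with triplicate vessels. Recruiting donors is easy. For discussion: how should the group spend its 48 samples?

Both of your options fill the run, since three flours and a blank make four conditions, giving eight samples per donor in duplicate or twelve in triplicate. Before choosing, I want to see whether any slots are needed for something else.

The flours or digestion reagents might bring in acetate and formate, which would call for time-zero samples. Your referee is asking whether bacteria made the acid, and a single late reading cannot distinguish acid that appeared from acid that was always there. Neither option contains a measurement that could answer that objection. You would be offering the dialysis protocol as your only evidence.

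It sounds like good evidence, since both acids should pass easily through the membrane. The catch is an empirical one that the cutoff would never suggest. Food digests can retain these small acids even after a day of repeated water changes, and the amount varies from one product to another. An oat culture can finish above the blank in formate despite having lost formate overall. Whether your flours do this is unknown until you measure their starting levels.

I would therefore give half the slots to time zero. Recruit six donors and run one vessel each of oat, barley, rye and blank, taking 24 samples straight after inoculation and 24 from the same vessels a day later. Spin and freeze each promptly. You give up duplicate vessels, which a comparison paired within donors does not need. For each acid, report the starting concentration and the change in each flour culture minus the change in its blank. Claim greater net production from oat only if that difference exceeds those for barley and rye.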